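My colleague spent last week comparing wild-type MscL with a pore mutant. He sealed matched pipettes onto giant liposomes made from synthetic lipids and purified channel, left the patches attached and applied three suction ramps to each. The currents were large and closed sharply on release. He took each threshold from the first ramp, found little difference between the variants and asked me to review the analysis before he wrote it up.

Similar first-ramp thresholds deserve a second look when they come from patches attached to mammalian cells. There, early suction often evokes small, flickering partial responses, probably because the cytoskeleton resists stretch. A difference between variants may emerge only after repeated cycles bring out full responses.

These patches, however, were on liposomes containing only lipid and purified channel. There is no cytoskeleton to loosen, and the currents already have the full waveform. His first ramps are valid measurements, and extra cycling would add a risk of breaking seals with no conversion to wait for. He can finish the ordinary analysis:

1. Confirm that lipid composition, voltage and ramp rate were the same for both variants, as pipette size was.
2. With the variant labels hidden, exclude recordings with unstable seals or current that fails to return to baseline.
3. Read the measured pressure at the first evoked current or clear change in slope on the first ramp. Use the other two ramps to check patch stability.
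4. Take one value per liposome and keep track of which reconstitution it came from, so that a batch effect is not mistaken for a variant effect.
5. Check that protein-free liposomes give no comparable current under the same suction.
6. Report each variant's mean threshold and the difference with its confidence interval.
7. If a rough tension is wanted, calculate τ = γ + rP/2. Take membrane–glass adhesion γ as 1.6–3.7 mN/m, approximate r by the tip radius and convert suction P using 133 Pa per mmHg.

Provided those routine checks pass, his reading stands. The variants have similar thresholds in this lipid mixture, and the confidence interval shows how large a shift could have gone undetected. I told him to go ahead with the write-up.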